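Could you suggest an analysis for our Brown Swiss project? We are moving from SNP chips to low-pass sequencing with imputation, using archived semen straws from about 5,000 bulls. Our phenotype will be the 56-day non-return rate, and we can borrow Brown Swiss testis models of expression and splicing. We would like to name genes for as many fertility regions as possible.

Some fertility loci in this breed act mainly in homozygotes, so additive scans can miss them on any genotyping platform. Start by also scanning with genotypes coded 1/0/0 and 0/0/1, reference homozygote first. If peaks strengthen, take each variant's more significant recessive result, negating 1/0/0 effects. Feed these to S-PrediXcan and colocalization beside your additive results. Despite the dosage-based models, this yields genes at missed loci. Check extra genes against simulated null traits that preserve relatedness, using empirical thresholds if you see inflation. Then pursue the colocalizing survivors as candidates.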